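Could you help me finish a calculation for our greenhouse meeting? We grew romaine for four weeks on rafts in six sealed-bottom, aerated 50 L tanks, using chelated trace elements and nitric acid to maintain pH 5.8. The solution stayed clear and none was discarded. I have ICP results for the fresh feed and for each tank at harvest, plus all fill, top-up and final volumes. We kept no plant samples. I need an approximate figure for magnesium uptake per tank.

You can go straight from your water analyses to uptake. Plant samples become essential when the target is manganese, for which disappearance from solution can be double what the crop contains. Your target is magnesium, and under these conditions its depletion generally tracks uptake within about 10%.

First, multiply each volume of feed added, including the original fill, by its measured magnesium concentration, and sum the amounts. Next, deduct the magnesium remaining, using that tank's harvest volume and concentration. Present the mean and spread of the six differences as uptake estimated from solution depletion.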